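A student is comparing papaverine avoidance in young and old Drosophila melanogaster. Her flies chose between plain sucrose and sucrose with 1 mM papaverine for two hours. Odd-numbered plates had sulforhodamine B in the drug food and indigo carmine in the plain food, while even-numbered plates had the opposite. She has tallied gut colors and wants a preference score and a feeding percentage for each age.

The usual analysis averages all the plates, but this assumes that both dyes remain detectable, and indigo carmine grows less visible in papaverine food.

Question 1. What can go wrong on the even plates?

Answer. Flies that ate only papaverine can appear empty, and those that ate both foods can appear red. Avoidance looks stronger and feeding looks rarer. Pooling only halves the error, and reclassifying empty flies misses the false reds.

Question 2. What should she report?

Answer. She should use only the odd plates, calculating (red − blue)/(red + blue + purple), which is negative for avoidance. She should separately give the percentage of flies with any color, requiring at least 50% per plate.

Question 3. How should she run further replicates?

Answer. At both ages, papaverine always gets 0.5 mg/mL sulforhodamine B and plain sucrose gets 0.25 mg/mL indigo carmine. She should alternate sides and measure dye preference on sucrose-only plates. Since the evidence for fading is qualitative, she should also compare blue food with and without papaverine, both fresh and after storage and feeding time.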